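A hasty reader, seeing amyloid clusters stop puncturing vesicles when an inhibitor of their formation on fibrils is present, concludes that fibrils made them. But the inhibitor can also disarm finished clusters, including those assembled from free protein. Their disappearance from the assay does not reveal their origin.

Likewise, opening the Piezo1 channel in endothelial cells admits calcium, which sets off Notch signalling. The Notch inhibitor DAPT can reduce that initial calcium entry, by an unknown mechanism, so even responses that bypass Notch may weaken.

In both cases, one reagent touches two contributors to a readout, and the whole change is booked to one.

**Worked case**

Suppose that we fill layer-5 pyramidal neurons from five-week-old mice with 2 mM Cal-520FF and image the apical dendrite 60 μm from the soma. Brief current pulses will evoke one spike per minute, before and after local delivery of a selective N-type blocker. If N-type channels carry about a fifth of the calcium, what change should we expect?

Predicting a fall of one fifth assumes that the remaining sources carry on as before. Here those sources, like the clusters from free protein, share the readout, and the spike, like Piezo1's calcium, drives them all. A drug that alters the spike alters their contribution.

The direction has to be learned from the neuron. In these dendrites, N-type channels can activate BK potassium channels, so blocking them widens the spike and lets more calcium through other channels. The signal can rise by about a quarter, concealing real N-type influx. The T-type blockers ML218 plus NNC 55-0396 can instead shrink the spike, probably exaggerating T-type influx.

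Be prepared for a rise, but verify it, because evidence across laboratories is mixed. Image voltage at the same 60 μm site at 20 kHz, align control and drug peaks, and look for widening within the first 0.5 ms. Then apply 1 μM iberiotoxin to block BK before adding the N-type blocker. If coupling is responsible, the rise should become a fall, roughly 20% relative to iberiotoxin alone, which estimates the N-type share during the broadened spike.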